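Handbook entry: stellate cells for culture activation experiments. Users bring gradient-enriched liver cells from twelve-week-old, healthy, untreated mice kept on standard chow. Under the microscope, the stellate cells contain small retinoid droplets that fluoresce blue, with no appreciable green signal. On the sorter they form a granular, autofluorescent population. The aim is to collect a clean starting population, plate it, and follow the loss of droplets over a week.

An extra side-scatter ceiling is needed when sorting hypertrophied, green-fluorescent stellate cells from fatty, fibrotic liver, where the most granular events tend to come out opaque and without distinct droplets. These donors are healthy and their droplets fluoresce only blue. The cells are quiescent, so use the standard sort.

1. Fit a 100 µm nozzle and use low pressure, because gentle conditions help preserve droplet-laden cells.
2. Exclude debris by forward and side scatter, then remove doublets, since attached cells would carry other liver cell types into the culture.
3. Excite at 405 nm and gate the blue-fluorescent population, because stored retinoid identifies these cells without staining. Do not require green fluorescence, which would discard the cells you want.
4. Collect that population across its normal scatter range. There is no green hypertrophied population to subdivide, and trimming to a medium band would cost yield with no established benefit.
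5. Rerun a small aliquot for purity and look for droplets under the microscope, to confirm identity. Then count and plate as usual.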